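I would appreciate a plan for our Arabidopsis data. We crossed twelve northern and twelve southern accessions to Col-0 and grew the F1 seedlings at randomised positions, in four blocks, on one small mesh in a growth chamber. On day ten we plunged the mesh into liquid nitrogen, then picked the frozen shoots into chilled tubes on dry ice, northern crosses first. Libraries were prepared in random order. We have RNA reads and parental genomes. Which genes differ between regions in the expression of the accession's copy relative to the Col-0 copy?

You can use the ordinary comparison of allelic ratios. Collecting one group first causes trouble when living tissue is sampled over time, because two alleles may respond differently to light, temperature or the circadian clock. Such collections need interleaving and a term for order. Your seedlings all froze together and stayed frozen, so the order of filling tubes could not affect their expression. You need neither an order term nor another harvest.

1. Find SNPs in the parental DNA and phase them against Col-0.

2. Exchange the alleles in each overlapping read and map it again. Remove reads that fail to return to the same place, since mapping can otherwise favour Col-0.

3. For each sample, accept SNPs with both alleles present, a depth of at least ten and an absolute log2 ratio below two. Note that this excludes genuinely extreme imbalance.

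4. Total the reads for each gene, counting a read once even if it spans several SNPs.

5. Inspect the counts. Each sample's log ratios should fall roughly symmetrically around zero, and variation should be greater than counting noise alone. Where siblings differ in inherited haplotypes, those sharing one should agree best.

6. Fit log2(accession count/Col-0 count) = region + block for every gene, with precision weights so that noisy ratios count for less. Add any planned design covariates. If you sequenced several seedlings per cross, treat them as replicates within that accession.

7. Report the regional effects with their uncertainty, controlling the false discovery rate across genes.

You can read the resulting genes as evidence of cis-regulatory divergence between northern and southern accessions in young shoots under your chamber conditions. Whether those differences help the plants in their home climates is a separate question that requires further evidence.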